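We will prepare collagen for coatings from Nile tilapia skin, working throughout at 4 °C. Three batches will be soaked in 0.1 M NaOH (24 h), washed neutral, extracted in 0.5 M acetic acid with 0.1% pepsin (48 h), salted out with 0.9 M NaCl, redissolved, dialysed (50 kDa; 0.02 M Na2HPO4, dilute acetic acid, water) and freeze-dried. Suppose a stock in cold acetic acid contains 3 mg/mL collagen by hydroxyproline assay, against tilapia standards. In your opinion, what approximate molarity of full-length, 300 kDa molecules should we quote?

Let's start with the conversion. We have 3 g/L divided by 300,000 g/mol, which gives 10 µM. Hydroxyproline is measured after hydrolysis, though, so fragments count just as intact molecules do. We therefore need to ask whether two days with pepsin leaves much of that mass in pieces.

There is plenty of enzyme. If 0.1% means 1 mg/mL, we have roughly 30 µM pepsin, comparable to or above the collagen concentration, so our protection has to come from structure. Pepsin needs an unfolded chain in its active site. The telopeptides offer that, while the triple helix does not. Tilapia collagen melts at roughly 30 °C or a little above in acid, and we are working about 25 degrees lower. To lose a fifth of the molecules in 48 hours, we would need a helix cleavage half-life of about six days. At this temperature, we expect telopeptide trimming over hours to days and helix cleavage far more slowly than that threshold.

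The later steps also help us. Salting out at 0.9 M NaCl favours native collagen and leaves small peptides behind, while the mildly alkaline phosphate dialysis irreversibly inactivates pepsin. The 50 kDa membrane would retain large fragments, but we have little reason to expect many.

We should also check whether trimming or cross-linking upsets our mass per molecule. Losing telopeptides removes only a few percent, and the familiar β and γ gel bands largely reflect chains linked within a 300 kDa molecule. Our tilapia standards take care of the species difference in hydroxyproline content.

We should quote about 10 µM full-length, triple-helical collagen, equivalent to about 30 µM α chains. Strictly, it is pepsin-solubilised atelocollagen, and we should keep the stock cold so that it stays native.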